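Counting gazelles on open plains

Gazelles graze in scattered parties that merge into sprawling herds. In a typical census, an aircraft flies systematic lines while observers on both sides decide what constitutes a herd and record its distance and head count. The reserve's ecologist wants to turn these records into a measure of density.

First plot total animals in equal-width distance bands. Observers may divide nearby herds and combine distant ones, making sightings fewer and larger with distance although no extra animals are missed. A detection function then inflates density, even with a herd-size covariate. Animal totals survive regrouping. If they are flat to distance w, use a strip transect: density = animals inside/(2wL), where L is distance flown on survey. If they decline, narrow the strip or model detection. Flatness suggests uniform detection without proving it complete, so report a relative index.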